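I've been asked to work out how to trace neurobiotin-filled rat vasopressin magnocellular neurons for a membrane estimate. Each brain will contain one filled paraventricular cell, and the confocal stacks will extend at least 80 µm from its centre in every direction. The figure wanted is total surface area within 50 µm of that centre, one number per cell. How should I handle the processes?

Truncation would be the standard worry, but the stacks enclose the whole measured region. The quick approach is to label one axon and call the remainder dendrites, and naming by elimination puts unexpected things in the wrong bin. Since these cells can have several axon-like processes, it could exaggerate dendritic area at the expense of axonal area.

That only damages a result that distinguishes the bins, however, and mine adds them together. A stretch of membrane contributes the same area under either name, and its distant destination doesn't enter the calculation. I may well mislabel a process without changing the answer.

I'll use the ordinary labels, outline the soma, trace every process to the 50 µm boundary with its diameters, and report the summed area.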